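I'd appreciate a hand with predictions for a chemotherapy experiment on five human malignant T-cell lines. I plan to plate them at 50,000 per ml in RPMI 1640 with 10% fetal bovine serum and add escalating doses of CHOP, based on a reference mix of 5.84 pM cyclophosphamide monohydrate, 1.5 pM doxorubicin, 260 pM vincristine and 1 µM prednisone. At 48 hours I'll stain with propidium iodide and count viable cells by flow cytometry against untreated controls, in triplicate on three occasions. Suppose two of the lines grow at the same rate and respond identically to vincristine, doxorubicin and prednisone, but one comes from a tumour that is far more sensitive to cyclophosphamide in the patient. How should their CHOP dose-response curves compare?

I start by asking what each ingredient can do in this dish. Vincristine and doxorubicin act directly on cells, and vincristine at 260 pM is approaching the range that affects sensitive lymphoid lines, whereas 1.5 pM doxorubicin is far below its usual active range. Prednisone needs conversion to prednisolone, mainly in the liver, so I expect little from it. In any case, the two lines respond identically to these three drugs, leaving only cyclophosphamide to separate them.

Cyclophosphamide is itself a prodrug. In a patient, liver cytochrome P450 enzymes convert it to 4-hydroxycyclophosphamide, which enters cells and yields the DNA-crosslinking phosphoramide mustard. RPMI and fetal bovine serum supply no such activating system, and the water in the monohydrate changes nothing. Could the T cells activate enough themselves? They have very little of the relevant enzyme activity, and even preactivated drug generally needs micromolar concentrations. At 5.84 pM, the mix is roughly five to six orders of magnitude short even with complete conversion. Escalation would reach lethal vincristine levels long before closing that gap.

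I also wonder about the readout, since propidium iodide misses early apoptotic cells and arrested cells remain viable. Absolute counts against untreated controls capture both arrest and cell loss, though, and the matched growth rates give me no reason to expect a false difference.

I therefore expect the two curves to be essentially superimposed, driven mainly by vincristine, despite the different clinical sensitivities. That overlap would say nothing about either tumour's response to cyclophosphamide. To reveal the difference, I would use 4-hydroperoxycyclophosphamide or mafosfamide, freshly prepared and titrated alone over roughly 0.1 to 100 µM, then rebuild the mixture around active concentrations, replacing prednisone with prednisolone. If the clinical sensitivity is intrinsic to the cells, that line's curve should then shift to lower doses.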